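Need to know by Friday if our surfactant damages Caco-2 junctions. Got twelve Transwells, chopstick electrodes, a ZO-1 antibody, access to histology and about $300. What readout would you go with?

I'd use TEER with a washout and recovery period. You already have the electrodes, it gives numbers the same day, and you can stain the same inserts for ZO-1 afterwards. This assumes your monolayers are already mature, usually around 21 days old with stable readings above roughly 300 ohm cm². If they aren't seeded, borrow mature ones, as standard cultures won't be ready by Friday.

Use three inserts each for vehicle, your working concentration and a higher dose, perhaps fivefold. Give two 2.5 mM EGTA in calcium-free buffer on both sides as a positive control, and keep one cell-free as a blank, borrowing a matching insert if all twelve are seeded. Take a baseline, add surfactant apically and read at 15, 30, 60 and 120 minutes. Wash, return to medium and read again at 24 hours. Subtract the blank, multiply by membrane area and express each insert as a percentage of its baseline. Keep temperature and electrode position constant, since both shift the readings.

Spend the money on an LDH kit, because surfactants can also lower TEER by damaging cell membranes. Test apical samples at two hours, using lysed spare cells for maximum release, and spike surfactant into some lysate to check for interference. A TEER drop with little LDH release suggests junction opening, especially if it recovers. A drop with high LDH points to toxicity. If TEER tracks vehicle while EGTA collapses it, you have no evidence of damage at that exposure. If the kit won't arrive in time, borrow propidium iodide and stain before fixing.

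After the last reading, fix in 4% PFA for 15 minutes, permeabilise, stain for ZO-1 and mount the cut-out membranes cells up. Skip histology, since junctions are best seen from above, and remember that they may have recovered by then. If the electrodes prove erratic, measure Lucifer yellow passage instead, using 100 micromolar apically for an hour.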